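How would you show that a cell needs zinc? You might remove it with the chelator TPEN, watch a process stop, and restore it by adding zinc. But TPEN takes copper too, and filling it with zinc prevents that as well. Your control succeeds even if copper was responsible.

The general difficulty is that a tool with two actions gives you one number, and showing that it hits the intended target says nothing about the other action. Now take that to the apiary.

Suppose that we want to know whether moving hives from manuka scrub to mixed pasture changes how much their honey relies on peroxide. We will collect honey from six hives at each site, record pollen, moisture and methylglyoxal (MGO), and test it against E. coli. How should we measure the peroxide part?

You will suggest catalase, checked against a peroxide spike. Then catalase is our TPEN, peroxide our zinc, and the spike our reassuring control. And the copper? That is MGO, abundant in manuka, whose inhibition catalase can also weaken. We don't know that it binds MGO as TPEN binds copper, but the consequence is similar. The scrub honey could gain peroxide activity on paper, distorting our comparison of sites.

The zinc worker brings in a copper-selective chelator. We can instead offer catalase the second substance alone. Make artificial honey matching each sample's MGO, and dilute the two identically, with and without catalase. Watch for 24 hours, because at 1–4% manuka mostly makes bacteria start late. Then compare the hours of delay that catalase removes. Unless the real honey loses more than its artificial partner, beyond replicate error, you haven't demonstrated peroxide activity.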